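# In human term decidua, some regulatory T cells express CD127, a marker used to identify conventional T cells in blood

Surface markers that separate cell types in blood do not always separate them in tissue. In collagenase-digested human term decidua, the uterine lining of pregnancy, some regulatory T cells (Tregs) express CD127. The standard CD25-high CD127-low gate discards any Treg above its CD127 threshold, and checking the purity of the sorted cells will not reveal that loss. Its size isn't established.

A possible reason is that Tregs adopt a tissue-resident state in decidua. However, some apparent CD127-positive Tregs may be activated conventional cells, and digestion may alter staining.

The Treg transcription factors FOXP3 and Helios require fixation for staining, so live sorting depends on surface markers. CD26 distinguishes the two lineages in decidua, being expressed on conventional CD4+ cells and low on Tregs. A workable approach is to plot CD25 against CD26 within live CD4+ T cells and take Tregs as CD25-high CD26-low, regardless of CD127. Expect an enrichment, with roughly four in five cells positive for FOXP3 and Helios. Whether this outperforms CD127 gating isn't established.

A workable conventional gate is simply CD25-low/intermediate. PD-1 is higher on both lineages in decidua than in maternal blood, so high PD-1 alone does not identify a regulatory cell. PD-1-high FOXP3-negative cells are probably conventional effectors, because they lack core Treg markers and express interferon-gamma, although they can show suppressive activity in vitro.

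Results differ between labs, so check the gates in your own tissue. Stain one digested aliquot for CD4, CD25, CD26 and CD127, then fix it and stain for FOXP3 and Helios. At the same CD25-high threshold, compare the CD26-low and CD127-low gates for purity (the share of gated cells positive for both factors) and recovery (the share of all double-positive CD4+ cells captured).

This approach applies to healthy, pre-labour term decidua basalis and parietalis. It isn't established for earlier gestation, labour, disease, other tissues or other digestion protocols.

For blood, keep the usual gates: CD25-high CD127-low for Tregs and CD25-low CD127-positive for conventional cells. For term decidua, start with CD25-high CD26-low Tregs and CD25-low/intermediate conventional cells, without excluding cells on CD127 or PD-1.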